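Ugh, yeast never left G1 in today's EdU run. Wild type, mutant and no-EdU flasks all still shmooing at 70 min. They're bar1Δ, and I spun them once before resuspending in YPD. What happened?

Almost certainly you carried over alpha factor. Without the Bar1 protease, cells respond to tiny amounts and can't clear it, so the liquid left after one spin can keep them arrested. The no-EdU flask rules out EdU, and the wild type rules out your mutation.

Next time, collect the cells on a filter and rinse with several culture volumes of warm YPD, or spin and wash three times with a full volume, draining well. Release into a clean flask of 30°C YPD containing 50 to 100 µg/ml freshly dissolved Pronase, which destroys the remaining peptide. Filtering is quicker and usually gives tighter synchrony.

Check the dose too. About 50 ng/ml is enough for bar1Δ, whereas protocols for BAR1 strains use 5 to 10 µg/ml, which is very hard to wash out sufficiently. Start at an OD600 of about 0.2 and release once at least 95% are unbudded, usually after two to two and a half hours. Much longer arrests or cold medium can slow recovery, though neither is likely to explain a complete block.

Before repeating the whole run, arrest a small wild-type culture and split it. Treat half as you did today and give the other half the washes and Pronase. If carryover was the problem, only the second half should bud, at around 20 to 40 minutes. Score new buds, because the cells keep their shmoo shape after release, and fix samples every ten minutes for flow cytometry so you can time your EdU pulse. If both halves stay stuck, try a new batch of Pronase and titrate down to the lowest alpha factor dose that holds the arrest.

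Today's samples won't have useful nuclear labelling, so save your click reagents. On the repeat, look for small buds before committing to the rest of the harvest.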